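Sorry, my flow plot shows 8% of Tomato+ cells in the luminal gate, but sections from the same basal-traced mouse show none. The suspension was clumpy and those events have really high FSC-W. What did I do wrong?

Those are almost certainly doublets, with a Tomato+ basal cell stuck to an unlabeled luminal cell. That fits both the high FSC-W and your clean sections, and your data are probably salvageable.

1. Regate on FSC-H versus FSC-A, then SSC-W, before gating lineages. Most of the 8% should disappear.
2. Next prep, follow collagenase with about two minutes of warm trypsin, then five minutes of dispase with 0.1 mg/mL DNase I, pipetting gently.
3. Wash into cold buffer with 2% serum and 2 mM EDTA, add a viability dye, and filter at 40 µm just before running slowly.

If any events survive the singlet gates, sort some onto a slide and stain for K8 and K14 to see whether they're pairs or single luminal cells.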